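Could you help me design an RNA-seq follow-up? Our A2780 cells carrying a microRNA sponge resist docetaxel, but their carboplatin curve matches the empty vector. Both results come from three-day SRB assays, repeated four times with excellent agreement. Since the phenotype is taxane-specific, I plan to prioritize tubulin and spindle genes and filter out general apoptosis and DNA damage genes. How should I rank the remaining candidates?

Hold off on that filter, because it could discard your real target. A three-day overlap can conceal substantial carboplatin resistance, probably because arrested cells that will later die still contribute protein. Neither reproducibility nor the docetaxel shift shows that carboplatin had enough time. How often this happens is unknown, so test your pair first.

1. Expose sponge and vector cells for 72 and 120 hours in parallel, in at least three independent experiments. Add lower doses, since IC50s usually fall with time.
2. Try 2,500 to 5,000 cells per well in 96-well plates, confirm that untreated wells grow throughout, and fix a spare plate at dosing.
3. Normalize each line to its own untreated wells at each time. Calculate IC50(sponge)/IC50(vector), with confidence intervals from the per-experiment log ratios.
4. If a gap opens late, check for unequal growth using GR = 2^[log(T/T0)/log(U/T0)] − 1, where T, U and T0 are treated, untreated and starting signals. Confirm by colony formation after washout.

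If carboplatin resistance emerges, keep shared survival pathways high in your ranking. If both durations overlap, putting spindle genes first is better justified.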